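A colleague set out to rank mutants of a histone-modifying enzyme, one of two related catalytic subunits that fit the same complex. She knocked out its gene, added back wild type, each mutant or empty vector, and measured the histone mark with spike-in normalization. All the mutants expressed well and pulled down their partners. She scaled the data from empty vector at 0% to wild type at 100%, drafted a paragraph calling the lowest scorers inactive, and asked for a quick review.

The scale needs a different zero before that paragraph can stand. The related subunit may accumulate in the knockout and recede when any assembling protein returns, whether active or not. EZH1 can behave this way after loss and rescue of EZH2. Her empty vector could therefore contain activity that her mutant arms lack.

If empty vector lies a fraction f of the way from dead enzyme to wild type, true activity a reads as (a − f)/(1 − f). Supposing f were one quarter, a quarter-active mutant would look dead.

She should rerun the arms alongside an inactive active-site mutant that expresses and assembles normally, matching expression near endogenous levels. Each replicate is then scored as 100 × (mutant − dead)/(wild type − dead). Paralog blots should look similar across rescued arms.

Support for this effect is narrow and the mechanism is unproven, so she should score empty vector too, which measures her own gap. Even a true zero would not prove active-site damage, since lost nucleosome contact can look the same.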